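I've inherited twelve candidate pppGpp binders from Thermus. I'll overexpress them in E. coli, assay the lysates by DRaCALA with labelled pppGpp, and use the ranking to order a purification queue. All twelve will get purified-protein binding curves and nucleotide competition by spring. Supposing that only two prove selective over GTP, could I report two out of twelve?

An early, crude score comes before the decisive test, and that arrangement can remove a whole class unseen. Listeria surveys lose resident clones by discarding isolates that give no fingerprint with one required enzyme. In pppGpp lysate screens, selective binders can likewise score poorly, probably because of GTP-binding proteins, and never be retested. Hence the value of screening a library with 100 µM GTP as well as without.

For that loss to happen, though, a low score has to exclude something. Mine only sets a place in the queue, and a protein ranked last gets the same examination as the first. I'll run the lysates once without competitor and keep GTP for the purified proteins. If two are selective, I can report two of these twelve under my assay conditions.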